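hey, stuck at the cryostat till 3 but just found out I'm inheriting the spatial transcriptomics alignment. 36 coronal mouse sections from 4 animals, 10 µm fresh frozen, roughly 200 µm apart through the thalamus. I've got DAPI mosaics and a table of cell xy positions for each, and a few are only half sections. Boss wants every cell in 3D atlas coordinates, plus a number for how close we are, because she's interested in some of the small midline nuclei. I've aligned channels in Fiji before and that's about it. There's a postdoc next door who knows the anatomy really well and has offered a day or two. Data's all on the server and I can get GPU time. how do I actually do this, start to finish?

I'd use ABBA, a free Fiji-based tool that works with QuPath, to register the DAPI mosaics to the Allen CCFv3, then pass the cell positions through those transforms. Allow about two weeks. You won't need the GPU.

First overlay each cell table on its mosaic, because mismatched units, origins and flips are the easiest way to get this wrong. Make one QuPath project per animal, with correct pixel sizes, section order and hemispheres. Take one section all the way to exported coordinates before doing the rest.

In ABBA, run DeepSlice for starting positions and cutting angle, keeping one angle per animal. Place half sections by hand from their neighbours and restrict registration to the side with tissue. Book the postdoc for half a day here to check AP levels, since warping can't fix a wrong plane. Then run elastix affine, a gentle spline, and BigWarp corrections where needed.

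Export the registrations to QuPath, import your cells as detections, and adapt the coordinate script in ABBA's documentation to give each one its atlas position and region.

For accuracy, have the postdoc define about 20 atlas landmarks and find them in each animal, without seeing your fit. Use points near the midline that weren't used for fitting, such as on the habenula, fasciculus retroflexus and mammillothalamic tract, and let them choose the section independently. Report the median and 90th percentile per animal, with AP separate, as combined marking and registration error. Around 100 µm in plane would be respectable.

Marking error can dominate, and repeat marking misses consistent mistakes, so save postdoc time for a stack with known answers. Get scripting help to reslice the atlas at your angle and spacing, with altered contrast and saved shifts, rotations and warps. Register it identically, have them mark it blind, and report marking, registration and combined errors separately. The simulated registration error will be optimistic. If your real error is close to their marking error, the check probably can't resolve anything finer.

Even 100 µm is a sizeable fraction of a small midline nucleus, so flag cells closer to a border than your combined error. DAPI shows those borders poorly, so check them against marker gene maps, and pool neighbouring nuclei where neither separates them.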